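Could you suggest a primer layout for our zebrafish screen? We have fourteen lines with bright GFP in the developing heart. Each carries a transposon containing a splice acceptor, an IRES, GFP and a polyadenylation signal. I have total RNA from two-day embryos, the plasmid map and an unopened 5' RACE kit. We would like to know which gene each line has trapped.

Most people would first prime just behind the mapped acceptor, sparing reverse transcriptase the folded IRES. But host exons can splice to a cryptic acceptor just before GFP, discarding those primer sites while the hearts still glow. You would get nothing, or amplify a minor isoform that seems to confirm your map.

Put all three antisense primers inside GFP's coding sequence, which any transcript producing fluorescence must keep.

1. Counting from the start codon, place the reverse transcription primer at 200–300, the outer primer at 120–180 and the inner primer at 50–100. Avoid stretches shared with other fluorescent markers in your fish.
2. Sequence the products, including surprisingly short ones.
3. Follow each sequence upstream from GFP until it leaves the cassette, and map only what lies beyond.
4. Check that the junction joins a host donor to a position following a cassette AG, then confirm insertion position and orientation by genomic PCR.

Evidence for this bypass is limited, and your cassette may splice as drawn. These primers will show you either way.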